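A mouse brain can be full of α-synuclein clumps, yet its extract seeds none in cells built to detect them. Possibly the aggregates grow too slowly to keep up with cell division. What I take from this reading is that an assay with a second, unstated requirement overlooks anything that meets only the first.

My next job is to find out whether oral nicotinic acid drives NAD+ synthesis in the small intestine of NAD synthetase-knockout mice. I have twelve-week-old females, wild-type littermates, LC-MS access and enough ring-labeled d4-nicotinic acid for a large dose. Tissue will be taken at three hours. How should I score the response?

Scoring labeled NAD+ would impose a second requirement too. The seeds may have to outpace division; my precursor would have to keep its ring. In these knockouts, I could miss essentially the whole response and call the dose useless.

Nicotinic acid can drive synthesis without donating its ring, probably because BST1 trades the base of its riboside for the mouse's own nicotinamide. So I'll run vehicle and dosed groups of each genotype and quantify NAD+ M+0 through M+4 per tissue mass, correcting for natural abundance. The rise in total over vehicle will be my score. If that rise is unlabeled, and labeled nicotinic acid riboside and unlabeled nicotinamide riboside also increase, I'll read it as support for exchange.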